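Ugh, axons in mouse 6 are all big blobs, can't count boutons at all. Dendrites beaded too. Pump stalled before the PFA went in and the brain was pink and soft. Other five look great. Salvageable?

Not for bouton counts, sorry. I'd drop mouse 6 and go with the other five. A pink, soft brain means the blood didn't clear and little fixative got in, so the tissue sat without oxygen before it fixed. Axons and dendrites bead within minutes under those conditions, and that shape is now fixed in place. More PFA won't reverse it, and a size filter won't help because the blobs swallow real boutons and create false ones.

I wouldn't count the better-looking patches either, since mild beading is the kind most easily mistaken for boutons. Spine counts and synaptic puncta are suspect too. The sections are still useful for checking the injection site, seeing roughly where the axons project, or practising staining.

Record it as an exclusion for failed perfusion, citing the stall, the gross appearance and the beaded dendrites. Apply the same criteria to every animal, ideally blind to group, with smooth dendrites as your check on the other five. If losing this one leaves a group too small, add a replacement, with a matched control alongside if possible.

Before the next perfusion, run the pump for a few minutes and check for worn or slipping tubing, kinks and a blocked needle. Prime both lines without bubbles, and keep a syringe of fixative or a gravity line ready to connect. For an adult mouse, use about 5 to 10 mL per minute, keep the PBS flush to roughly 30 to 60 seconds, then give 30 to 50 mL of fresh 4% PFA. The clock starts when you open the diaphragm, so have everything within reach. The liver should clear quickly and the body should stiffen within a few minutes of the PFA arriving.

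If it stalls again, switch straight to the syringe and push steadily by hand. If you can't restore flow, get the brain out, cut it into 2 to 3 mm slabs and immerse them in cold PFA overnight, which may at least save the general anatomy.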